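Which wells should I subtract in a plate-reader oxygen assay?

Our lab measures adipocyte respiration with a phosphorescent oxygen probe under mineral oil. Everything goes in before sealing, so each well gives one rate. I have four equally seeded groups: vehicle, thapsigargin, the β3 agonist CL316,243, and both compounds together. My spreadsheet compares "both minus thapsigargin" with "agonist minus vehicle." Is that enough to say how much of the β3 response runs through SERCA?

Best answer: Thapsigargin can increase the respiration of resting adipocytes while leaving their stimulated rate unchanged. When that happens, "both minus thapsigargin" loses the whole resting increase, and your spreadsheet calls it inhibition. The subtraction assumes that the two effects stack.

For your existing plate, plot all four rates and let the vehicle wells stand in for the untreated baseline. Using group means, estimate:

Sensitive fraction = 1 − (both − vehicle) / (agonist − vehicle).

Report "thapsigargin minus vehicle" separately as the drug's own effect. If the two stimulated groups respire equally fast, the fraction is zero and dependence has not been demonstrated, however high the thapsigargin-only wells sit. If the combination is slower than agonist alone, SERCA involvement becomes plausible after a viability check.

One rate per well can miss the peak, so confirm on an instrument that allows additions. Read the same cells untreated, after thapsigargin and after agonist, and measure the response from the first reading. Equal peaks could still hide compensation or a ceiling, so check spare capacity with FCCP and test SERCA2 knockdown independently.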